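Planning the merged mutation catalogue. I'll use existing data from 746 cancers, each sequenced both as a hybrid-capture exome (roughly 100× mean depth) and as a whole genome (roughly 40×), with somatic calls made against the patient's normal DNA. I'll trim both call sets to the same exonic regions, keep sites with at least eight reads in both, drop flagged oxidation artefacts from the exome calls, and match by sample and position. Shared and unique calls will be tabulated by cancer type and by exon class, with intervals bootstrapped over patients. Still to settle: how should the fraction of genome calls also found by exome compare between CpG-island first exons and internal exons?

Let's start with what a caller responds to, which is the number of mutant reads at a site. The 100× exome figure is an average, and GC-rich CpG-island first exons capture and amplify poorly. Genome coverage can dip there too, but usually less, since there is no capture step.

Does our eight-read filter level things? It removes the worst holes, but at 20% allele fraction, ten reads give us about two mutant reads, while a hundred give twenty. So a first exon can pass the filter and still lose a mutation that the genome detects. Internal exons usually have depth to spare.

Could something else produce that gap? False genome calls in GC-rich sequence would also go unconfirmed, though they are probably a smaller contribution. If so, we would see the gap persist at sites with deep exome coverage and no mutant reads. If capture depth is responsible, it should largely disappear there.

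We should therefore expect exome to recover a clearly lower fraction of genome calls in CpG-island first exons than in internal exons, despite the filter. Let's stratify by local exome depth and allele fraction, and report separately how much of each class the filter excluded.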